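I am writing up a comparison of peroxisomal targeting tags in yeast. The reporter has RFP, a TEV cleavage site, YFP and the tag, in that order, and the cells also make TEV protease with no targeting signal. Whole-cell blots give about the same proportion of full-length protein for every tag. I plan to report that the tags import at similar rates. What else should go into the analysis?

Reporting similar rates could declare a tie between tags that differ roughly tenfold in how much reporter they deliver uncut. A blot pools cleavage from every compartment, and the protease can probably travel into peroxisomes on its substrate. That route has not been shown directly, but neither a lysis control nor an import-deficient strain excludes it.

The missing measurement is the position of RFP. An early cut separates it from the tag and leaves it in the cytosol, whereas a late cut releases it within the organelle.

Keep reporter expression fixed, vary protease about a hundredfold, and include cells without any. Collect confocal images, verifying that yellow is punctate throughout and red is punctate when protease is absent. At a common protease level that leaves both red pools measurable, use the yellow spots to define peroxisomes. Let B be their mean red intensity over that of the cytosol, each corrected for background.

Report f = Bv/(Bv + 1 − v), the approximate share imported before cleavage, where v is the fraction of the cell occupied by peroxisomes, around 0.0085. Claim similar import only if these values agree.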